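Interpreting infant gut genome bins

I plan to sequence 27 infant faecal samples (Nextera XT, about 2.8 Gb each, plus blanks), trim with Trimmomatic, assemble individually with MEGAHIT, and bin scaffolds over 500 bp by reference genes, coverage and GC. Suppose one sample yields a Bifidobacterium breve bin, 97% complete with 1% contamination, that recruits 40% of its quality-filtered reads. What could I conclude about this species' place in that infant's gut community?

Assembly and the 500 bp cutoff can lose rare organisms, which would inflate a share calculated only from retained scaffolds. Your 40%, however, is a share of all quality-filtered reads, so unassembled DNA is still counted in the denominator. It represents roughly 1 Gb on a 2.3 Mb genome, or over 400-fold coverage, and the bin is nearly complete and clean. Any missing fragments would make the figure a slight underestimate. You can conclude that B. breve is a dominant member of this infant's faecal community at that sampling, and quite possibly its most abundant species, contributing about two-fifths of the sequenced DNA.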